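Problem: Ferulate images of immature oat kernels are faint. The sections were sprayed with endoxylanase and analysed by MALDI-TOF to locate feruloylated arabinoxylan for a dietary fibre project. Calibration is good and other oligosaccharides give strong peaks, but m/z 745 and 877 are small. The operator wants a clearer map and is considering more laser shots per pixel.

Likely cause: Acetylated fragments at 743 and 875 may be covering the targets with their M+2 isotopes, which extra shots would strengthen too. This happens in young wheat. In oats, confirm acetylation by looking for peaks repeating every 42 Da.

Remedy: If they are present, prepare new sections with xylanase and acetylxylan esterase together, increasing the esterase until that pattern clears. First test that it preserves a feruloylated standard, and avoid alkali, which detaches ferulate. Trust the image when 745 and 877 persist without 743 and 875.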